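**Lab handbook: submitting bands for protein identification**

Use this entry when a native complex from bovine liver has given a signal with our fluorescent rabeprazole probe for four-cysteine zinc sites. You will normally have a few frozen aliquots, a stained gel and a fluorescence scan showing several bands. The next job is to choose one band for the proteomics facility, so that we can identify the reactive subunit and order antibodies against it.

1. Plan a fresh gel before cutting anything. In ordinary labelling, free thiols can shift the disulfide-bound probe onto bystanders, so the facility might identify the wrong subunit.
2. Thaw an aliquot on ice and bring it to 0.2 mg/mL at pH 7.5. Exclude reductants, which release the probe, and chelators, which compete for zinc.
3. Add an equal volume of fresh 40 mM N-ethylmaleimide (NEM) **before the probe**. This step matters most, because later capping cannot retrieve displaced label. Zinc keeps most of its own ligands available for conjugation.
4. Wait only 10 minutes at room temperature, as that protection is incomplete.
5. To 20 µL of this mixture, add 10 µL of 3 µM probe. Retaining the NEM lets it catch newly freed thiols.
6. Add non-reducing sample buffer after 2.5 minutes to limit exchange, and run the gel.
7. For an unfamiliar complex, include 0, 1, 10 and 50 mM NEM lanes, because experience with this procedure is slight. Excise from the lowest-dose lane with clean, selective labelling.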